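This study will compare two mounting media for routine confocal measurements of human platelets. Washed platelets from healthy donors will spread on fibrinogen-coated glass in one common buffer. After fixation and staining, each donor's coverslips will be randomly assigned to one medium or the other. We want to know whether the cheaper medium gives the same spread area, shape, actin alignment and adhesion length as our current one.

The analysis will use ordinary confocal morphometry. Normal morphology is misleading when living platelets undergo mild myosin inhibition, which loosens actin bundles and vinculin clusters without changing the outline. Here the groups are treated identically until after fixation. Neither medium can alter myosin pulling, crosslinking or protein recruitment in a fixed cell, and the confocal measurements are themselves the quantities of interest.

1. Before imaging, we will set the largest acceptable difference for each measurement, based on what would matter in our routine work.

2. Platelets will spread for 60 minutes at 37 °C, then be washed, fixed in 3% paraformaldehyde for 15 minutes, permeabilized and stained for actin and vinculin. Coverslips will be randomized within donor and mounted according to each medium's instructions.

3. Slides will be coded and imaged with the same objective, pixel size and acquisition settings. Fields will follow a preset grid, and the two media will alternate through each session.

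4. Cell outlines will be segmented from the actin channel with one procedure. Cells that touch a neighbour or the image border will be excluded.

5. For each cell, we will record area and circularity, calculated as 4π × area divided by perimeter squared. Actin alignment will come from the distribution of fibre orientations, and adhesion length from the long axis of each segmented vinculin patch.

6. Measurements will be averaged by coverslip and then by donor and medium. The donor will be the unit of replication, because cells from one preparation are not independent.

7. For each measurement, we will report the mean paired difference between media with its 90% confidence interval, and compare that interval with the preset limits.

We will adopt the cheaper medium if all four intervals fall inside their limits, and otherwise keep the current one.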